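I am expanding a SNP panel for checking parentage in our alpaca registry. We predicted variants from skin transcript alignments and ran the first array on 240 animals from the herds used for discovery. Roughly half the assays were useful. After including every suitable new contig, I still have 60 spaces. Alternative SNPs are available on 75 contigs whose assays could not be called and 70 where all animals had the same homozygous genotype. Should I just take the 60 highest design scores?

Fill all 60 spaces from the 75 contigs with uncallable assays, provided you can place the new oligos away from the old sites. Turn to the other 70 only if you run out.

An uncallable assay probably hit a local obstacle, such as an intron that was invisible in the transcript. Another position has about the same prospects as a new contig. When 240 animals from the discovery herds all show one allele, however, the prediction probably came from read errors or a rare haplotype. The alternative SNP may come from those same reads, and a high design score offers no protection against that.

As a rough forecast, 60 assays should give 30 markers from the failed group but only 20 from the monomorphic group. Among the 75, prefer sites whose minor allele appears in more than two reads, ideally from different alpacas, and then consult design scores.

The size of this advantage is not well established across species. Keep each contig's history in your results sheet, and check both assay success and polymorphism before ordering again.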